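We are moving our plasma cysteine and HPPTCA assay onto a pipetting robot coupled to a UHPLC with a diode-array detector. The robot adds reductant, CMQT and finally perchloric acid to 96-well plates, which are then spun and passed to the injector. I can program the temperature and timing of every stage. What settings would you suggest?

Most people would cool the deck and inject promptly to protect fragile HPPTCA. That sacrifices much of its signal, because residual CMQT labels it only slowly, once acid is present. Cysteine changes little and gives no warning.

Instead, seal each acidified plate, calibrators included, and park it at room temperature for five hours before spinning. Program no neutralization or cleanup. The peak should then remain steady for at least 48 hours. Evidence for that timing is limited, so confirm the plateau in your plates with hourly injections and another the next day.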